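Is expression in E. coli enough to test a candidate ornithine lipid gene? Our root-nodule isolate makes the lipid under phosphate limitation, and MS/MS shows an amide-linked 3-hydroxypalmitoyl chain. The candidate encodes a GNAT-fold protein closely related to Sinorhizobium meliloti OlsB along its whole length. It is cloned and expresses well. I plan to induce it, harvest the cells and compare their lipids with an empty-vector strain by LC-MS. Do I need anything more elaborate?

Your plan is suitable. Screening in living cells becomes unreliable with adenylating enzymes, such as GH3-like proteins, which use ATP to activate free fatty acid. They can appear inactive in E. coli, possibly because that substrate is scarce, and are best tested first in supplemented lysate with both plain and hydroxy acids.

Your protein, though, is a close relative of OlsB. That family takes its chain from 3-hydroxyacyl-ACP, which growing E. coli supplies continuously through fatty acid synthesis, so it can usually be screened in cells.

Induce the candidate and control cultures side by side, make Bligh–Dyer extracts of the pellets, and run your LC-MS. Calculate each product's neutral mass as fatty acid plus ornithine minus 18.011. For the 3-hydroxypalmitoyl product, expect [M+H]⁺ at 387.322. Search neighbouring chain lengths too, and check for diacylated lipid, since the host may add a second chain. Confirm any peaks unique to the expression strain by MS/MS, and delete the gene in your isolate if you can.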